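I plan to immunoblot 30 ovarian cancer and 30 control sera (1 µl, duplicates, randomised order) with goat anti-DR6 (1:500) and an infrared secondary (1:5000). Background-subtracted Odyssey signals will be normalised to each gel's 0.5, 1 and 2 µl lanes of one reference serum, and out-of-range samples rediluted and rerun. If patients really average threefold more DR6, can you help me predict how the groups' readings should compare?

An infrared secondary gives a stable fluorescent signal that is proportional to bound antibody over a wide range, with no enzyme reaction to exhaust its substrate. The background-subtracted DR6 band therefore tracks the amount loaded, as long as the membrane and antibodies are not saturated. Your 0.5, 1 and 2 µl reference lanes show that response on each gel and let you express every sample as an equivalent volume of the same serum.

Sixty sera in duplicate will need many gels, so it is natural to ask whether differences in transfer and staining could swamp the comparison. However, a blot that comes out at half the intensity also has reference lanes at half the intensity, and that factor cancels. What remains is lane-level error from pipetting and uneven transfer, perhaps 10–20% as a rough estimate. Duplicates reduce it, and randomised order keeps it from systematically favouring either group. Averaged over 30 sera, it adds only a few percent of uncertainty to each mean, against a true increase of 200%.

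The patients' normalised readings should therefore average about three times the controls'. If your reference resembles a typical control, controls will centre near 1 reference equivalent and patients near 3. Many patient samples would then exceed the 2 µl standard on the first run and come into range on redilution. For example, a serum at 3 diluted threefold will read about 1, which you multiply back to 3. A reference richer in DR6 would lower both groups' values, to 0.5 and 1.5 for instance, while leaving their ratio unchanged.

Individual patients and controls may overlap, and variation between people will be the main reason that your observed ratio lands somewhat above or below three. The group difference should still be clear when you pool the normalised values across blots.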